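The dim interior of a flatworm stained for RNA invites the conclusion that deep cells express little. Yet a clearing solution brightens them, possibly by removing lipids and loosening the fixed tissue so that probes can enter.

Likewise, falling surface staining suggests that cultured T cells are losing the receptor TIM-3, even as total protein rises. Much of it is inside, hidden from antibodies. Both methods understate what they have trouble reaching.

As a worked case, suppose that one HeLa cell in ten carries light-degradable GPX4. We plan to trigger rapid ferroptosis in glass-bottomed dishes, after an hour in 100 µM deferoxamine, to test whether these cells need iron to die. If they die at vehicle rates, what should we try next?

Again a reagent must cross a boundary, and failure to cross would resemble a true negative. Deferoxamine corresponds to the antibody, and intracellular iron probably to the hidden receptor, so we risk overlooking a real iron requirement. Living cells cannot be cleared like fixed worms, however, so the reagent must change.

Deferoxamine can shield neighbors yet leave triggered cells dying, even after eight hours of pretreatment. Since laboratories differ on this, compare it directly with membrane-permeable 2,2′-bipyridyl. Dilute a 100 mM DMSO stock to 100 µM, add it 30–60 minutes before illumination, and maintain it throughout. Check tolerance without light, then score triggered cells on their own against a 0.1% DMSO control.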